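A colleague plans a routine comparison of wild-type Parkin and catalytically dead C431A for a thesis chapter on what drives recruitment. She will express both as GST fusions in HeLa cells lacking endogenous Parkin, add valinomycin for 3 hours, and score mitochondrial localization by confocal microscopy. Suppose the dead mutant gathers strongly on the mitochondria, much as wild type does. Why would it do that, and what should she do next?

The mutant would gather because of its tag. Under these conditions, C431A accumulates when fused to dimeric GST or oligomeric Ash, whereas with HA alone or EGFP it is recruited less well than wild type. Ordinarily Parkin deposits ubiquitin, PINK1 phosphorylates it, and the new docking sites attract more Parkin. GST bypasses the need for that feedback, so her images could wrongly suggest that efficient recruitment requires no catalysis.

Part of the mechanism is settled. The rescue needs Parkin's phospho-ubiquitin binding site, because A320R abolishes it. How the tag helps is less certain. Most likely it self-associates, bringing additional Parkin along or strengthening binding. A less likely possibility, still not excluded, is that it loosens Parkin's closed shape. She should therefore not assume that any monomeric tag will do.

The essential revision is to remake both constructs with HA alone or EGFP. She should express them at similar levels in the same cells, treat with 10 μM valinomycin for 3 hours, and run DMSO controls for each. The shortfall of mutant against wild type then shows the dependence on catalysis.

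If she needs a different tag later, she should test its C431A fusion against HA-C431A under those conditions, including wild type with each tag. Failure of either wild type, or an HA mutant that matches wild type, calls for troubleshooting. A fusion mutant recruited clearly better than HA-C431A calls for a change of tag. If both mutants do poorly and both wild types well, she can keep it. This tells her whether the tag hides the defect, but cannot tell her why.

Her GST wild type can still show that depolarization triggers recruitment. For the chapter's claim about catalysis, she should run the HA or EGFP pair.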